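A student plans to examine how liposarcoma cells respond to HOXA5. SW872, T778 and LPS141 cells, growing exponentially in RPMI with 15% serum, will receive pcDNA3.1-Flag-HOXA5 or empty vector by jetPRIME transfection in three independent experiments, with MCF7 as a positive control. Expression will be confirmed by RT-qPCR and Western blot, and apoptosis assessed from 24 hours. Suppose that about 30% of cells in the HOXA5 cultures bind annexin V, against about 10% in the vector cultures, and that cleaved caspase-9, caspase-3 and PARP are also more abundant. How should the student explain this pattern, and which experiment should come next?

Let's start with what differs between the dishes. We know that jetPRIME and plasmid DNA can kill cells, but both cultures receive them, and the vector's 10% already includes that damage. To explain 30%, the HOXA5 preparation would have to be far more toxic for some unrelated reason. With matched DNA amounts and comparably clean preparations, that is unlikely.

Could annexin V mislead us? It also labels cells damaged by scraping or necrosis, but those would not readily explain cleavage of caspase-9, caspase-3 and PARP together. We have two different kinds of measurement pointing to apoptosis.

So we conclude that HOXA5 overexpression induces apoptosis in these liposarcoma cells, probably through the intrinsic mitochondrial pathway, given the caspase-9 cleavage. Next we ask whether the death requires caspases. We repeat both transfections with the pan-caspase inhibitor Z-VAD-FMK, at roughly 20 to 50 µM, or DMSO, and measure annexin V with a viability dye, plus PARP cleavage, including floating cells. We expect annexin binding to fall towards the vector level. After that, p53 knockdown in lines with functional p53 would test whether HOXA5 acts through it.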